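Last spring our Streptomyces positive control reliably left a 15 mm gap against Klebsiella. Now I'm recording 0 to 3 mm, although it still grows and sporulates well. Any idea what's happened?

My best bet is that repeated subculturing has selected a poor producer, which can still grow and sporulate normally. Revive your oldest frozen stock, test several colonies, and freeze spore aliquots from the best.

Next I'd suspect the medium or timing. A new peptone, extra glucose or phosphate, or shorter pregrowth can all cut production, so return to last spring's conditions. The Klebsiella could also have changed or be going on too heavily. Use fresh stock at 0.5 McFarland, swabbed evenly.

To separate these, streak old and current producers on the original medium, pregrow for seven days, and cross with fresh and current Klebsiella. Compare each whole streak with one on a producer-free plate, especially on ISP7, since Klebsiella can grow beside an active producer yet be inhibited farther out. If only the old producer works, replace your working culture. If only fresh Klebsiella is inhibited, replace the indicator. If everything fails, try different ingredient lots, then reorder the control.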